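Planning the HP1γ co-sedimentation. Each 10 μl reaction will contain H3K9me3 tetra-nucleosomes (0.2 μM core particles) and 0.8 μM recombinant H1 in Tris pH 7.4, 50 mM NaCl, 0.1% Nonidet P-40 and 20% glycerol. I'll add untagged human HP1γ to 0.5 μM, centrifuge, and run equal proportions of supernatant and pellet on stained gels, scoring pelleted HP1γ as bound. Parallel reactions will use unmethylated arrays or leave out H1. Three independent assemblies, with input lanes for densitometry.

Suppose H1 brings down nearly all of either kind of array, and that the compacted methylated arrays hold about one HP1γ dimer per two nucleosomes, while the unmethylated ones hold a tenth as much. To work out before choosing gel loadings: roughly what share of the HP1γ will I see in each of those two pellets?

If these pellets misled you, the likeliest route would be HP1γ sedimenting without binding chromatin, either alone or with H1. However, HP1γ is normally very soluble, and 0.5 μM in detergent and 20% glycerol is undemanding. Your controls would also expose it: self-aggregation would appear without H1, and H1-driven precipitation would appear with unmethylated arrays. A few percent of background, including trapped supernatant, could blur the weaker signal, but obscuring the contrast would take tens of percent, which is unlikely.

Each reaction contains 2 pmol of nucleosomes and 5 pmol of HP1γ, taking your concentration as monomer. One dimer per two nucleosomes means 1 pmol of dimer, or 2 pmol of monomer, on methylated arrays, and 0.2 pmol of monomer on unmethylated ones.

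Expect about 40% of the HP1γ in the methylated pellet and 4% in the unmethylated pellet, leaving 60% and 96% in the supernatants. At about 21 kDa, those pellets contain roughly 40 ng and 4 ng from a 100 ng input. Load as much of each fraction as you can in equal proportions, and use a sensitive fluorescent stain, since 4 ng is at or below the Coomassie limit.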